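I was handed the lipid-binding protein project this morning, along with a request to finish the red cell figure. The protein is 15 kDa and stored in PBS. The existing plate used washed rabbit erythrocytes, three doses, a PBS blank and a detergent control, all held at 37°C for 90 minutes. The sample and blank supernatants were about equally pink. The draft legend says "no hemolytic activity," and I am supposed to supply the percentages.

Why is the blank pink, though? Washed cells can break down in protein-free buffer. If our protein shields them as albumin does, its wells have less spontaneous lysis, and the rest of their color is real activity. I could be missing an effect up to roughly the size of that background. For now, I can only write "did not exceed PBS."

What I need most is a new plate with bovine serum albumin (BSA) in our storage buffer, paired with every dose. BSA is over four times heavier than our protein, so I'll make one series matched by molarity and another by mass. I'll keep PBS and detergent alongside them and take a starting supernatant to see what accumulates during incubation.

My percentages will come from 100 × (A_sample − A_BSA) / (A_detergent − A_BSA), with PBS shown on its own. I can't borrow a correction, because no typical gap is established.

If we land just above BSA, weaker protection could explain it. I'd want a dose response and another inert protein for comparison before calling it lysis.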